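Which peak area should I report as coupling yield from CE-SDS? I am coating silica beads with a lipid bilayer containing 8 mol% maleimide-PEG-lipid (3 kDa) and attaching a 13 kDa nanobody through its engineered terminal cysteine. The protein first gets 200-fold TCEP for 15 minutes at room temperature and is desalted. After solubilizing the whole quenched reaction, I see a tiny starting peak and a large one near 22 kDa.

Report conjugated area / (conjugated + free area), but also report the singly anchored share, expected near 16 kDa. Yield alone hides that your peak suggests (22 − 13) / 3 = 3 lipids. Your reduction can apparently break the nanobody's core disulfide, letting the dense maleimide surface capture three thiols.

Do the 15 minutes on ice, desalt promptly, and replace half the maleimide lipid with methoxy-PEG-lipid. Look for the heavy peak giving way to a lighter conjugate while free protein stays low. These settings may need adjusting for your nanobody, and electrophoretic sizes are approximate, so use mass spectrometry for an exact count.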